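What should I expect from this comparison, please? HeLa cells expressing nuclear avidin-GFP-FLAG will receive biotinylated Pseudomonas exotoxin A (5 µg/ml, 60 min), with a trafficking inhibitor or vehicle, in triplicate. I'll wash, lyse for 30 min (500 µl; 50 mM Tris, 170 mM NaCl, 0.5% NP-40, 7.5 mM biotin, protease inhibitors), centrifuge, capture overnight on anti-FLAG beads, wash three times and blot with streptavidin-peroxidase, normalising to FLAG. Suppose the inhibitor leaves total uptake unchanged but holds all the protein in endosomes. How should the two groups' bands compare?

The trap reports biotinylated protein that meets avidin, and in intact cells that requires leaving the endosomal lumen and reaching the nuclear reporter. NP-40 will release endosomal cargo into the same lysate as the avidin, so binding after lysis could in principle make the groups look alike.

Your free biotin prevents this. At 7.5 mM, 500 µl contains 3.75 µmol. Even the entire dose in a millilitre of medium is only roughly 75 pmol of protein, about 50,000 times less, and the washed cells retain a small fraction of that. Several biotins per protein barely dent this excess. Empty avidin sites will fill with free biotin as soon as the cells open. Dissociation is very slow, so complexes formed in living cells should largely survive overnight, and any site that does open will be refilled by free biotin.

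Vehicle samples should therefore show a clear exotoxin band, while inhibitor samples should show little or none, with similar FLAG recovery in both. The normalised signal should fall to near background with the inhibitor.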